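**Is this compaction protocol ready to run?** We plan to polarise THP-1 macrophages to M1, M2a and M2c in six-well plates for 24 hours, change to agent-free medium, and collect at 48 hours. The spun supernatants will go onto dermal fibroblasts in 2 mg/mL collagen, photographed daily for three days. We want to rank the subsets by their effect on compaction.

**Best answer:** You trigger a response on one day and sample only the next. Anything that appears briefly will be gone, leaving unlike groups looking alike. In worm embryos, a DNA-unwinding enzyme that assembles but fails to activate can vanish from chromosomes by mitosis, possibly through instability, so it seems never to have assembled.

Your vanishing signal is the M1 burst of TNF-α, IL-1β and IL-18. The medium change discards it, and little more is released, so your three subsets could falsely tie.

Revise the plan before running it. Save the 0–24 hour medium from three independent batches and measure those cytokines, plus IL-8, MCP-1, TGF-β and IL-12. Because LPS/IFN-γ itself alters compaction, rebuild each subset's mixture from recombinant factors, omitting the polarising agents. With serum matched, check that cocktail plus agents approximates the original early medium. If it does, rank the subsets using the cocktails alone.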